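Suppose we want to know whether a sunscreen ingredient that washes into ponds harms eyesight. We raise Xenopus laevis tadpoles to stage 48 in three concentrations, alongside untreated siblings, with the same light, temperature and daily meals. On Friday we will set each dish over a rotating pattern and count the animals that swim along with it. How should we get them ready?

Most people would give them a good breakfast, as you must before avoidance training. For this test, however, move every group into food-free medium about 24 hours beforehand, and feed them as soon as testing ends. Full tadpoles often sit still, and a still animal has no direction to score. If half sit out, your apparent response halves even with perfect eyesight, and excluding them halves your sample. The timing rests on practical experience with this species, so check first that a few fasted animals swim and stay healthy.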